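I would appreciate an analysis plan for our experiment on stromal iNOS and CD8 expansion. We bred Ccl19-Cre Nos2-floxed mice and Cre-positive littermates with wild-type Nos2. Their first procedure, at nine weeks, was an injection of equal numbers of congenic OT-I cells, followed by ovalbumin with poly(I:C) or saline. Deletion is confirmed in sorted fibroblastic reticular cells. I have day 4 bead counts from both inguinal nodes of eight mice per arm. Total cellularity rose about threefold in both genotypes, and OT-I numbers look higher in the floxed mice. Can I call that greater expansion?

Compare absolute OT-I numbers between the two immunized groups on a log scale, with each mouse as one observation. The ordinary analysis suits your experiment.

These counts can mislead when iNOS-deficient hosts have been irradiated to make marrow chimeras. Their inflamed nodes may fail to trap lymphocytes, making poor recruitment look like poor division. Your mice acquired their deletion through breeding and had no procedure before the cell transfer, so that combination is absent. Their nodes also enlarged alike.

1. Gate live, single, congenically marked CD8 cells in the same way for every sample.
2. Calculate cells per tube as OT-I events multiplied by beads added and divided by bead events. Divide by the fraction of the node suspension stained to obtain one total per mouse.
3. Take logarithms, plot every animal, and compare the immunized genotypes with Welch's t test. If the mice were run in separate batches, use a linear model containing genotype and batch.
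4. Back-transform the difference and its 95% confidence interval. This gives the ratio of geometric mean counts in floxed mice relative to controls.
5. Show the saline groups beside them to document baseline OT-I numbers, and give OT-I frequency as a secondary measure.

If the ratio and its interval lie above one, report greater early expansion after Nos2 deletion in Ccl19-Cre-targeted stroma. That supports a suppressive role for iNOS in those cells, and your Cre-positive controls account for effects of Cre itself. If the interval includes one, report the estimate and the range of effects that remain plausible.

Expansion here means net accumulation by day 4, which includes both division and survival. You can make that comparison with the data you already have.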